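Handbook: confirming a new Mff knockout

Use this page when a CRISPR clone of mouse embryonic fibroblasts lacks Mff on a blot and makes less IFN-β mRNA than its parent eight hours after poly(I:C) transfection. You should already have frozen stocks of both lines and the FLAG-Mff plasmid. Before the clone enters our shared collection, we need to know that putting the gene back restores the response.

1. Transfect wild-type Mff without selection and stimulate about 24 hours later. Stable expression can leave its inhibitory AMPK site, serine 146, excessively phosphorylated, preventing IFN-β rescue.
2. Compare the phosphorylated-to-total Mff ratio with the parent's. Expression and fission cannot validate the add-back, because phosphorylated Mff still divides mitochondria. Evidence is limited, so blot each add-back.
3. Require more IFN-β than the empty-vector knockout makes, because DNA alone can induce some.
4. For permanent stocks, use S146A, which rescues because that site cannot be phosphorylated. It sacrifices normal AMPK regulation.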